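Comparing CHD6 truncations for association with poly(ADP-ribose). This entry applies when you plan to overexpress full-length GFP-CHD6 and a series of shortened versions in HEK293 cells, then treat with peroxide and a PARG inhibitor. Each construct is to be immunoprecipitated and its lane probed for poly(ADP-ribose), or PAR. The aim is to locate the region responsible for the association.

Expect the full-length reference to mislead you. It strongly suppresses PAR in these cells despite PARG inhibition, so its lane can be empty regardless of binding. Suppression needs the ATPase and double chromodomain, at least in CHD6-deleted A549 cells, so your truncations may each encounter different amounts of polymer.

Give every construct the same supply. Incubate extracts containing 5 µM PARG inhibitor with equal portions of biotin-PAR streptavidin beads for 2 hours at 4 °C, wash and blot for GFP. Include GFP-only, biotin-only and CHD4 controls. Map the region from each construct's recovery relative to input.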